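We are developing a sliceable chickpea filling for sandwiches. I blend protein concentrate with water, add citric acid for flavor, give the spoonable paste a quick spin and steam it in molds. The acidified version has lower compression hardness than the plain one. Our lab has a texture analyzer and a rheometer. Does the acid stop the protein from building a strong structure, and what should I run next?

Cut both fillings open and measure their small-strain storage modulus, G′, before blaming the protein. Acid can make a concentrated paste just solid enough to keep its bubbles during a quick spin. Steaming then merges them into cavities where cracks start, so even a sound network can crush easily.

Photograph several cut faces per recipe at the same scale. On matching samples, use a roughened plate, find the linear strain range and compare G′ at 1 rad/s. Cavities generally affect this reading less than fracture. Also compress cores twice, dividing the second force area by the first to obtain cohesiveness.

If acid lowers hardness and cohesiveness while G′ holds and cavities grow, suspect trapped air. If G′ falls along with hardness and the interior is smooth, a weaker network is plausible.

This reasoning comes from visual evidence in related pulses, and coarse aggregation could also soften chickpea gels. Check by degassing a batch before gently adding acid, confirming that it has fewer cavities, and seeing whether its firmness returns.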